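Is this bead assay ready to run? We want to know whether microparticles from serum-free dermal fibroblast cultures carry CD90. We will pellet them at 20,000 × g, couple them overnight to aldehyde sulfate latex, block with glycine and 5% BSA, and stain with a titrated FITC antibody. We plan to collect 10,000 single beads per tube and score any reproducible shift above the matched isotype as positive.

Best answer: Ask whether any tube shows your detecting reagent meeting this sort of material with the target missing. Unwanted binding depends on both partners, so a blank that replaces either one can come out too low.

Your isotype replaces the antibody. If anti-CD90 adheres more readily to membranes or latex, you will get a tidy, reproducible shift and report CD90 whether or not the fibroblasts shed it.

CD90 antibodies can in fact stain microparticles that lack the antigen, even when isotype and particle-free controls look clean. Before running, choose cells that you have confirmed to be CD90-negative, preferably of several types, and prepare their microparticles identically. Use equal amounts, with the same clone, fluorochrome and concentration. Your sample counts as positive only if it consistently exceeds these by more than they vary among themselves.

Add blocked, particle-free beads with anti-CD90 too, because blocking doesn't succeed in every lab. If they stay bright, try staining first: about 15 µg of particle protein in 100 µl for 15 minutes, followed by a one-hour wash at 20,000 × g and then coupling. Take antibody alone through the same steps. Neither order is proven better, and both need the CD90-negative particles.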